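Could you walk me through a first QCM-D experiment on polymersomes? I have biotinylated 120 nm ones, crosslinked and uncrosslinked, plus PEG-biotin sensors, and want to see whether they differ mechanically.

Tether both types sparsely through neutravidin and compare their ΔD/Δf at matched loading. Crosslinked polymersomes should give the smaller magnitude if they are stiffer. Check both by DLS first and, ideally, split one parent batch for crosslinking, because size and biotin density also affect the ratio.

Mount the sensors, set 25 °C and flow degassed PBS at 50 µL/min until drift is below about 1 Hz per hour. Record overtones 3 to 11. Add neutravidin at 25 µg/mL until it plateaus, typically at a few tens of hertz, then rinse for ten minutes.

Introduce the two samples in parallel channels, starting around 20 µg/mL in the same buffer. Load for 30 to 60 minutes, raising the concentration if binding is slow, then rinse for 20 minutes. Stop the pump when swapping tubes to keep air out. Include a control with neutravidin blocked by free biotin, which should bind very little.

Zero the traces just before polymersome addition and plot log ΔD against log |Δf| for each overtone, skipping the noisy start. Expect slopes near 0.85, but check, since short tethers may change this. If both match, fit ΔD = a|Δf|^0.85, where a smaller a suggests stiffer particles. Otherwise, compare ΔD at the same Δf. Don't extrapolate the ratio to zero coverage: even sparse tethered particles interact through the liquid, so the intercept depends on the range you fit. Compare across three independent runs, swapping channels.

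A consistent difference across overtones supports a mechanical difference, though it won't give you a modulus. If they look identical, both may be too stiff to distinguish this way, and AFM indentation in liquid is the better test.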